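"Losing Rac1 leaves RhoA alone" is what I'd have taken from a quick look at extracts of mutant kidney cells. In fact RhoA, which controls contraction, is overactive in the stage preceding division. Cells at that stage are a minority in the dish, so their excess barely shows until they are collected separately.

The general point seems to be that a slight change overall can be a big change in a few contributors.

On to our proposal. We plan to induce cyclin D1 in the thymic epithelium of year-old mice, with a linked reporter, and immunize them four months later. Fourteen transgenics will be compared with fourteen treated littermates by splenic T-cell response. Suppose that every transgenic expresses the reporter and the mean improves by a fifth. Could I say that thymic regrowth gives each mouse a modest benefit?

My cohort would be the dish, and each mouse a cell in it. A gain of a fifth could mean 20% in everyone, or 60% in a third and nothing in the others. In the second case I'd be calling a strong, occasional effect weak and universal.

Myc gives me grounds to suspect this. Induced in aged thymic epithelium, it produces regrowth in only about a third of mice, though the rest express its reporter equally well. Nobody knows why, and cyclin D1 may differ.

I can't line mice up with a drug as one does cells, so I need to measure each. I'll pilot ultrasound against thymic cell counts to get a cutoff and our own response rate. If it resembles Myc's, I'll induce at least 42 for fourteen responders, classify them before immunization, and keep enlarged, unenlarged and control animals apart in the analysis.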